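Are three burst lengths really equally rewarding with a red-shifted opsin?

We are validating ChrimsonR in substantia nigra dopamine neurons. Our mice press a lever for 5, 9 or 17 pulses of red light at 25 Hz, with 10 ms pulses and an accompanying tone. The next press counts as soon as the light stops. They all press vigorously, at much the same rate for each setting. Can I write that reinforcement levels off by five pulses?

Not yet, because what has leveled off may be the speed at which a mouse can press. When stimulation is always available, even a weak train can keep the animal near that limit. Each train may invigorate pressing for only about a second, so the most useful change is a lockout of about 1 s after the light ends. Strong trains can carry responding across that gap while weak ones fail.

1. Drop the tone, which can support pressing on its own, and confirm that rates are stable.
2. Program the lockout from train offset. Record presses during trains and lockouts separately, and reward neither.
3. Give one pulse count per session, in 10-minute blocks at 0, 1, 3, 10 and then 0 s. A rebound at the end argues against tiredness.
4. Count presses in the last five minutes of each block, take square roots, and test the within-mouse interaction between pulse count and lockout. Rewards earned are less sensitive because the schedule limits them.
5. If your pilot leaves every train near baseline, extend the wait slightly. If all approach extinction rates, trim it.
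6. Check availability. Duration is D = (pulses − 1)/frequency + pulse width, and five minutes permits about 300/(D + lockout) trains, with times in seconds. At 1 s, that is about 256 of your shortest trains and 182 of your longest, so scarcity cannot explain less pressing for short ones. Check also that long trains still lead without the presses made during the light.

Do run that pilot. The 1 s value rests on thin evidence from the VTA, your opsin and target need their own calibration, and labs disagree. Mice can slow sharply at 3 s, while gradually trained rats can keep going at 20 s.

You could also try random ratios of 5–10. They can separate 50 Hz from 20 Hz in rats, though that concerns frequency rather than length. Around 15 presses per train, mice may quit.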